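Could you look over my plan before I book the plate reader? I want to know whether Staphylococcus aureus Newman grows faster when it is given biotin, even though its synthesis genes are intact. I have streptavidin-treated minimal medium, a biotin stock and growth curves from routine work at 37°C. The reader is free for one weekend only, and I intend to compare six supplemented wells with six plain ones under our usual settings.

Most people would start at 37°C, but biotin's benefit depends on temperature and can vanish at the optimum, where making it need not limit growth. Spend your weekend at 30°C, where supplementation may make growth roughly half again as fast. Inoculate washed cells at OD600 0.0001, with and without 4 nM biotin, and record for about 40 hours. Fit ln(blank-corrected OD) against time during exponential growth and compare doubling times, calculated as ln2/slope. Results differ between labs, so check your strain at both temperatures when the reader is next free.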